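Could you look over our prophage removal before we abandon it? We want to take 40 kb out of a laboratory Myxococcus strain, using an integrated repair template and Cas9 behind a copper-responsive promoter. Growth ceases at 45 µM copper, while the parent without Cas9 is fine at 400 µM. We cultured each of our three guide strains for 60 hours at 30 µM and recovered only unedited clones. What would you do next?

I would retry all three with a short, strong pulse. A dose that prevents continuous growth can be survivable for one generation, and the extra Cas9 may be what these guides need.

1. Grow each strain with selection and no inducer.
2. Wash, then give 225 µM copper for four hours, omitting selection for any marker that repair removes.
3. Let the cells recover on inducer-free plates, and count survivors.
4. Screen about 300 colonies each, confirming candidates by PCR from outside the arms and sequencing.

Some guides never work, but judge yours after this.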